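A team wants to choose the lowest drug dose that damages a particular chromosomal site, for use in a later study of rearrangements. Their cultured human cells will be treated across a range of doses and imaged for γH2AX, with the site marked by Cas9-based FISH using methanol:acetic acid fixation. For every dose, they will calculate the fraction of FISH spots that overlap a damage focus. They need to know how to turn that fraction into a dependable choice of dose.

Complete all antibody staining on methanol-fixed cells before any acid exposure, and choose the dose from those samples. The reason follows from how a focus gets counted.

A damaged site scores only if its histone is present when antibodies arrive and the resulting label remains detectable. Ignoring chance overlap, the observed fraction is approximately f × a × b. Here f is the fraction that methanol-only staining would reveal, a is the share still stainable, and b is the share of stained foci detected after processing.

With acid first, histone extraction makes a small. Expect to lose roughly two-thirds of foci after heavy damage and nearly all after mild damage. Because a depends on dose, no single correction repairs the curve, and the chosen dose would tend to be too high.

With staining first, a is one by definition. Completed staining survives acid, so b is also near one for counts. No crosslinker is needed, and formaldehyde would probably impede Cas9. This gives the procedure:

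1. Fix in prechilled 100% methanol for 5 minutes at −20°C, and wash in PBS.
2. Block with 1% BSA, then incubate with primary overnight at 4°C and fluorescent secondary for one hour at room temperature.
3. Apply fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C, followed by three PBS washes.
4. Carry out Cas9 nickase binding, helicase unwinding and probe hybridization at 37°C.
5. Begin with about 50 cells per dose per replicate, adjusting for variance. Select the lowest dose reproducibly exceeding identically processed untreated cells.

Preserved counts do not guarantee preserved overlap. Contrast can drop to about a third, and measured colocalization can decline, so derive thresholds from fully processed images.

Support for b being near one is thin beyond the acid step, and laboratories disagree. Test it by comparing methanol alone, acid before staining and acid after staining across your doses, then recounting after FISH.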